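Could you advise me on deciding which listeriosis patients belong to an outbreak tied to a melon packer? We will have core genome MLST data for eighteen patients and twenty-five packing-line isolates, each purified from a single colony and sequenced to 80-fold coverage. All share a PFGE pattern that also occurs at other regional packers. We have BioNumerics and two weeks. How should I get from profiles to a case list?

Mixed cultures or thin coverage would be the usual concern, but your purification and depth should deal with both.

The harder matter is that your source has no monopoly on its lineage. Where related populations live at separate sites, the spread within one can exceed the gap to the next, and nearness stops identifying origin.

A patient infected through another packer could thus be fewer alleles from your packing-line isolates than those are from one another. A seven-allele rule would count that person in, and UPGMA, which assumes that all branches change equally fast, could too. A second contaminated facility might go unnoticed.

Let the branching decide membership. Sequence PFGE matches from the other packers, and an outgroup such as the same sequence type with a different pattern. Run both assembly-based and assembly-free calling, take the summary calls, and ignore missing loci pairwise. Build a neighbor-joining tree rooted on the outgroup, and provisionally accept the clade containing the line isolates and linked patients. Neighbor joining isn't guaranteed to succeed, so always confirm with whole-genome MLST or SNPs, check that the unrelated isolates fall outside, and settle the list alongside traceback evidence.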